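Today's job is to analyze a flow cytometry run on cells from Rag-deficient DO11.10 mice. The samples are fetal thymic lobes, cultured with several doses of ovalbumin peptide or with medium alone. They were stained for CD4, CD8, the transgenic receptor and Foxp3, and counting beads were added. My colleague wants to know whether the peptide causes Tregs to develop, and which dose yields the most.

A rushed answer might blame these Tregs on the strain's intestinal background. Ovalbumin-naive animals can exceed wild-type Foxp3+ percentages among gut CD4+ cells, with almost none in spleen. That population depends partly on diet and looks thymic by Helios, Neuropilin-1 and demethylation. Reports vary, so gut work needs local checks for each tissue and diet.

My samples, however, are cultured fetal thymus, which has no intestinal exposure and makes essentially no Tregs without agonist. I will compare counts and percentages with medium alone, as usual, and attribute an increase to the peptide.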